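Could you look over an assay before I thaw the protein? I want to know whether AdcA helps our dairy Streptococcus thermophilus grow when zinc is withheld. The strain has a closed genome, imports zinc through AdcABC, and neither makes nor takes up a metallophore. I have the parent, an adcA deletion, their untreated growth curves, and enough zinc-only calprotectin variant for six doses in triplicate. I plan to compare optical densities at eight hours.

Your plan suits your question, so go ahead with the variant.

That reagent needs more care in bacteria that also obtain zinc through a broad-spectrum metallophore such as staphylopine. It leaves manganese and iron free, which appears to hinder the metallophore route and can make cells depend on AdcA more than they do with wild-type calprotectin. Your strain neither makes nor imports a metallophore, so it has no such route to hinder.

1. Use one batch of medium with fixed metal and calcium concentrations, and match the starting densities.
2. Spread the doses from no inhibition to strong inhibition of the parent, and include protein-free wells and blanks.
3. Subtract the blanks and calculate R for each strain, dividing its density with protein by its density without.
4. Report 1 − R(mutant)/R(parent) at each dose, with the variation among independent cultures.

If the mutant falls behind, read that in the usual way, as evidence that AdcA supports growth under zinc limitation. Rescue by added zinc and by complementation would confirm it.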